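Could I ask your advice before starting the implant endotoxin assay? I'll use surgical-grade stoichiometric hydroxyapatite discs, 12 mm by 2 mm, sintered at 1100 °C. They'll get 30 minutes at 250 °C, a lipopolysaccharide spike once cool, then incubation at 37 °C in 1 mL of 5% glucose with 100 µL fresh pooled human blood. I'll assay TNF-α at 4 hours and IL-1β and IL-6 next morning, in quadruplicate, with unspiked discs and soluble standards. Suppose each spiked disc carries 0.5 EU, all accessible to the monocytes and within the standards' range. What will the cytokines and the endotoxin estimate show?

The whole-blood pyrogen test was developed for injectable liquids. Applying it to a solid assumes that the endotoxin reaches the monocytes, that the material leaves them healthy, and that the cytokines stay in solution. You have stipulated the first, so the other two are what need weighing.

Leachates could lower the response by injuring cells, but this would take a substantial pH shift or release of toxic ions overnight. That is plausible with reactive calcium phosphates or material containing free lime. Surgical-grade stoichiometric hydroxyapatite sintered at 1100 °C is highly crystalline and barely soluble near neutral pH, and heating to 250 °C won't change it. Even in this lightly buffered mixture, it should release far too little to harm monocytes.

Hydroxyapatite also adsorbs proteins, particularly at low ionic strength, so it could remove cytokines. However, your disc has about 3 cm² of geometric surface, enough for roughly a microgram of protein, against several milligrams of competing plasma protein. Even with some residual porosity, large losses are unlikely.

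Finally, 5% glucose is roughly isotonic but low in salt, and may give different absolute cytokine yields from the usual saline or culture medium. Provided the soluble standards use the same diluent and blood pool, that effect is shared and the calibration accounts for it.

I would expect clear TNF-α release at 4 hours and raised IL-1β and IL-6 the next morning, close to the levels from a 0.5 EU soluble standard. Unspiked discs should sit near the blank, and because you spike after cooling, the heating won't reduce the dose. The estimate should be about 0.5 EU per disc, equivalent to roughly 0.45 EU/mL in the 1.1 mL incubation, within ordinary bioassay scatter and the customary 50 to 200% recovery window. You can go ahead as planned.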